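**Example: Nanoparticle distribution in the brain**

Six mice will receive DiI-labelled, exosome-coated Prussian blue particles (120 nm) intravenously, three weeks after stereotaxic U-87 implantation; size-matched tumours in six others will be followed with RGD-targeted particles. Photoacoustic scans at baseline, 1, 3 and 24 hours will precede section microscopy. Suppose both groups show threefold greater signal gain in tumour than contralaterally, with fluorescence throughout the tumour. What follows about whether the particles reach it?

Let's start with what each signal follows. Fluorescence follows DiI, which can leave the coat for lipoproteins or cell membranes, so alone it would not locate intact particles. The photoacoustic gain over baseline, however, follows the absorbing Prussian blue core. DiI absorbs negligibly in the near infrared, so dye transfer cannot explain both observations.

Could we just be seeing particles in blood? Tumours have more vascular volume than the opposite hemisphere, so that could contribute substantially at one hour. It becomes much less plausible if the gain persists at 24 hours, when most particles this size should have cleared, and fluorescence spread through the tissue also favours escape from vessels. Perfused sections with a vessel stain would show how far they travel.

We should also remember that three-week U-87 tumours have leaky vessels. That makes entry of 120 nm particles plausible without any special transport.

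So we can reasonably conclude that both formulations reach the tumour and are enriched there relative to the opposite side. We have not shown that they cross an intact blood-brain barrier, or that either coating actively targets the tumour, since passive leakage could give the same result in both groups.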